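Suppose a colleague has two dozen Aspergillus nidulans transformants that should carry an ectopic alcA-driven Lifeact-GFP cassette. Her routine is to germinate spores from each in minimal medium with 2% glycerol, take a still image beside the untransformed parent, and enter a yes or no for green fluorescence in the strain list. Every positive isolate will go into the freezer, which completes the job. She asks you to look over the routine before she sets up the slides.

This combination of construct and medium would deserve an objection if she were timing actin cables. On glycerol, ectopic alcA-driven Lifeact can accumulate enough to stabilize cables, lengthen them and slow them roughly sixfold, even in an isolate that grows well. Work on dynamics therefore starts with 2% threonine plus 0.01% glucose, which lowers expression.

Her strain list, however, records only whether each isolate fluoresces. A hypha with stabilized cables answers that question just as well as one with normal cables, and no rate or length is being taken from the pictures. She is also keeping every positive, so the routine does not narrow the collection to the brightest isolates.

Glycerol is the right medium for such a screen. The mixed medium would be expected to remove more than nine-tenths of the tip signal, making real positives harder to distinguish from background with no benefit to her result. Her untransformed parent supplies the necessary autofluorescence control, provided that it is photographed at the same settings.

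She should screen on 2% glycerol and freeze the positives as she intends.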